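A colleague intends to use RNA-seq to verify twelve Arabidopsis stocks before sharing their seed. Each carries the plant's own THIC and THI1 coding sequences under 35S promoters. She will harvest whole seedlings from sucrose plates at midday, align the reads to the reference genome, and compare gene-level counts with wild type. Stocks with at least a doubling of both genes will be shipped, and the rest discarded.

Each gene-level count arises from two sources, because reads from the native gene and the transgene align to the same coding sequence. In seedlings like hers, that sum can remain close to wild type for both genes while the transgenes are active and free thiamin is more than ten times normal. The likeliest explanation is that the native copies are turned down as the transgenes contribute. Her cutoff could therefore throw away excellent stocks.

She should add the construct to the alignment reference and separately count reads covering transcribed sequence unique to each transgene. Wild type should give none. If coverage there is sparse, transgene-specific RT-qPCR on the same RNA will serve.

Expression alone cannot certify vitamin content. She should also quantify free thiamin, thiamin monophosphate and thiamin pyrophosphate by LC-MS/MS, and give recipients both free thiamin and the summed B1, which will be about triple wild type at best.

I recommend dropping the doubling rule and shipping the stocks that express both transgenes and contain more total B1.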